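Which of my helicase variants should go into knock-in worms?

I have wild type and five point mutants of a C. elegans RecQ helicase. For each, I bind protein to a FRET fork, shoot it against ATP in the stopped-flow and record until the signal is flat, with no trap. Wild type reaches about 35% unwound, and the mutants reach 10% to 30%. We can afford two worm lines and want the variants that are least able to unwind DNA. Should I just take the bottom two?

Best answer: A multiple-turnover plateau is a yield that can depend on what the enzyme met first. A helicase that waits with ATP and is started with DNA may unwind about twice as much as it does in your order. Your wild type is far from completion, and the variants need not respond equally, so your bottom two could change.

Before ordering worms, run all six proteins both ways. In one arm, preincubate with fork and start with ATP. In the other, preincubate with ATP and magnesium and start with fork. Match the times and final concentrations. Try five minutes, 100 nM protein, 2 nM fork, 2 mM ATP and 10 mM magnesium. A starting temperature of 37 °C may need lowering for a worm protein.

Next, try several incubation lengths and ATP concentrations, as more ATP sometimes lowers activity. The amount burned before the shot is roughly basal kcat × syringe enzyme concentration × time.

Fit each curve with F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], omitting an unneeded second phase. Rank the variants within each order by A1 + A2 and by rate.

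For your shortlist, assay gel-filtration fractions individually, because oligomer content can differ between preparations. Even clean monomer can benefit from meeting ATP first. Change the length of each fork tail to see whether a defect is specific to the substrate. Probe single binding events by giving preloaded enzyme ATP plus excess single-stranded DNA, which the reversed order cannot replace. Confirm that an ATPase-dead protein gains nothing.

Pick variants that stay impaired both ways, and label each number with its order, fork and turnover regime. This behavior is documented for one yeast helicase, with no settled mechanism. If your orders agree, look into reannealing, inactivation and ATP depletion before finalizing the ranking.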